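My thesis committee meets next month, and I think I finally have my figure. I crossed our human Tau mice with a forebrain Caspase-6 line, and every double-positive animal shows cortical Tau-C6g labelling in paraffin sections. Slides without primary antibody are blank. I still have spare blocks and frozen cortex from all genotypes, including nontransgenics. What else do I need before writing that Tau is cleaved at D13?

You need a different readout. Stain your nontransgenic blocks and you will probably see labelling there too, although mouse Tau has no Tau-C6g epitope. That unknown target could explain your whole figure, and blank no-primary slides cannot exclude it. The evidence covers just one staining protocol, so this check is worthwhile.

Then do a denaturing western:

1. Lyse frozen cortex from each genotype in RIPA containing protease and phosphatase inhibitors.
2. Cut about 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C, for one and four hours. Also digest 100 µg of heat-cleared, acetone-precipitated protein from human Tau brain.
3. Load these beside uncut Tau and about 20 µg of each lysate.
4. Apply Tau-C6g overnight at 4°C, at a dilution that sees cut but not uncut recombinant Tau, followed by a light-chain-specific secondary.

Claim cleavage only for a Tau-sized band absent from the nontransgenic and uncut lanes. Credit Caspase-6 only if it exceeds the Tau-only signal. If nothing appears, tell your committee the question remains open, since this blot can miss cleaved brain Tau and is unproven in vivo.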